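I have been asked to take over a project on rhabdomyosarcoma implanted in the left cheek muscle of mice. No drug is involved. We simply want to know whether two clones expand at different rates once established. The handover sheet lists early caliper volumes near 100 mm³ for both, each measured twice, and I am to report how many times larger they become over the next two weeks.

A quick ratio would probably understate growth and could make different clones look alike. At this size the jaws hold mostly normal cheek, so matching readings might conceal a real mass in one mouse and almost nothing in another. Measuring twice repeats that bias. Large cheek tumors also tend to read low, squeezing the ratio further.

I need new baselines from CT. Since tumor resembles muscle on the scan, I will align each head by its teeth and bone, register it to its mirror image, and subtract the healthy right side. Then I will filter the excess-thickness map and sum its volume, correcting for voxels resized by warping. This requires that tumors stay on one side.

Support for this approach is narrow, and I cannot assume it is accurate for sarcomas. I will inspect overlays, rescan repositioned mice and scan tumor-free animals to find the detection floor. Ratios will use only imaged volumes, with baselines well above rescan error.

Failing scanner access, I will drop fold-change and compare later absolute volumes, measured blind on a fixed day after implantation.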